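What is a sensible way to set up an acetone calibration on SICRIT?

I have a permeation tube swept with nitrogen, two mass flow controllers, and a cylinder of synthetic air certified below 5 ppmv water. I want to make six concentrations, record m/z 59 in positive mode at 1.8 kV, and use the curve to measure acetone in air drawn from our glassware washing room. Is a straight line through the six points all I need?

First make the humidity of your standards and samples match. Room air typically gives soft ionisation, with acetone mainly as MH⁺. Your cylinder gases are so dry that acetone will give mostly fragments, and the blank's total ion current will be over ten times lower than with humid carrier. A dry curve at m/z 59 could therefore make the room's concentration look much too high, however straight the line.

The fragmentation probably comes from strongly exothermic protonation by N₂H⁺, though energy from the plasma or interface may play a part.

1. Bubble 850 sccm of carrier air through pure water, in about 1100 sccm total flow. Add the acetone after the bubbler so that it does not dissolve there. Equilibrate for at least 8 minutes.
2. Record full scans of a blank and 2-hexanone, starting at m/z 10.
3. Switch to dry carrier, let the signal settle, and repeat. Then repeat with humid carrier, keeping every setting fixed. Look for m/z 101 giving way reversibly to 45 and 55. If it persists in dry gas, check for leftover water.
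4. With humid carrier, make your six levels while holding the humidified and total flows constant. The mass concentration is the permeation rate divided by total flow, multiplied by the fraction of the tube's output that you admit.
5. Introduce room samples into the same humidified carrier and correct for dilution. They bring some water of their own, so check the mixed stream with a hygrometer and adjust the standards to match. Keep the bubbler temperature steady.
6. Fit blank-subtracted m/z 59 against concentration. Watch for the proton-bound dimer at m/z 117 at the upper end, and use only the linear range.

Don't count on a particular improvement in precision, as that hasn't been pinned down. Get your own figure by repeating a middle standard. Build the curve humid, and use it only for samples measured at that same humidity.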